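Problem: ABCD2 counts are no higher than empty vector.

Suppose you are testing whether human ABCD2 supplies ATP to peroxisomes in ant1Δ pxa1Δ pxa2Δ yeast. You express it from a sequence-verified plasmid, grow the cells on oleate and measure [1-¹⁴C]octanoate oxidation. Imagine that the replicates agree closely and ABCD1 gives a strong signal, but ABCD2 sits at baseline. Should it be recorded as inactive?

Explanation: No. This is the expected result for functional ABCD2 after oleate growth, and the same holds for ABCD3. Both increase oxidation after ethanol growth. Competition between oleoyl-CoA and ATP is a likely reason. ABCD1 is detectable on either medium, so its signal does not validate the ABCD2 negative.

Solution: Change the growth medium before rebuilding the plasmid or adjusting the assay.

1. Prepare medium containing 2% ethanol, 6.7 g/L yeast nitrogen base, 1 g/L yeast extract, 25 mM potassium phosphate at pH 6 and the required supplements. Omit oleate and Tween 80.

2. Grow the ABCD2, ABCD1 and empty-vector strains in it overnight at 28°C. Do not reuse the oleate baseline, since that would confuse an effect of the medium with an effect of the transporter.

3. Wash the cells and bring them to an OD600 of 1 in 9 g/L NaCl.

4. Make a tenfold dilution into saline with 50 mM MES at pH 6 and 10 µM [1-¹⁴C]octanoate. Seal the vials and hold them at 28°C for one hour.

5. Add perchloric acid to stop the reaction, and trap the CO₂ in NaOH overnight.

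6. Total the label in CO₂ and acid-soluble products. Expect ABCD2 to exceed the ethanol-grown empty vector.

7. Follow up with an ATP measurement, because oxidation also depends on CoA. The first thing to try is a peroxisome-targeted ATeam sensor, which is known to work in oleate-grown cells suspended in 25 mM MES at pH 6 with 2% glucose. Grow your cells on ethanol for this test too, and include nonbinding and cytosolic sensor controls.

If peroxisomal ATP is higher than in empty-vector cells, report support for ATP uptake by ABCD2. If it is not, report that ABCD2 increases octanoate oxidation and leave out the ATP claim.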